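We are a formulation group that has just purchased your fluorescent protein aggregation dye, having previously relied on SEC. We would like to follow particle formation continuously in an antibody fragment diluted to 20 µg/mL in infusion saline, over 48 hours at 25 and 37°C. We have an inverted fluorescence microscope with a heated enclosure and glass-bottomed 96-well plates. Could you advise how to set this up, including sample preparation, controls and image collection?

Start with a pilot comparing dye present throughout against dye added to separate wells at 6, 24 and 48 hours. Aggregate-binding dyes can promote or suppress aggregation, particularly with protein this dilute.

1. Dilute the fragment into 0.2 µm filtered saline in low-binding tubes. Avoid filtering afterwards, which loses protein.
2. Test the recommended dye concentration and three- and tenfold dilutions, with matched solvent. Equalise dye before the final comparison, and choose the lowest useful level that agrees with late staining.
3. Use triplicate 200 µL wells, an optical seal and water in the outer wells. Run one plate per temperature.
4. Include dye in saline, diluted placebo, unstained protein and heat-stressed fragment as a positive control. Polysorbate and silicone oil can both give signal.
5. Prewarm the enclosure, then image five fields every 30 minutes at 20x or 40x, with autofocus, filters matching the dye and fixed, low illumination. Leave some wells unimaged until the end to check for photodamage.
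6. Record counts and intensity with a fixed threshold, both at the glass and above it, because settling can resemble growth.

If the dye interferes, build the time course from separately stained wells. Keep SEC alongside for monomer recovery and small oligomers, and confirm key findings in the actual infusion bag, since glass adsorbs protein differently.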